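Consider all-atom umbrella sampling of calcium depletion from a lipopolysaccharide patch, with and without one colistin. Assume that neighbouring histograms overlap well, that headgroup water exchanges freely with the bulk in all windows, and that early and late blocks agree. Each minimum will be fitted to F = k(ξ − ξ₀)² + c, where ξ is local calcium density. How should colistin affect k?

Model answer: Short sampling is the customary objection, but the agreement between blocks gives no sign of it. The design does drive a dense layer away from its preferred composition, which can mislead if one system solidifies before the other. In Martini 2, depletion can freeze sugars, ions and water, and colistin hastens this, perhaps reversing its apparent effect. Such profiles need screening with density maps and phosphate fluctuations.

That distortion depends on an immobilised headgroup region. These runs are atomistic, where such freezing is not seen with zero or one colistin, and their water keeps exchanging.

The usual reading therefore holds. A cationic peptide competes with calcium for phosphates, so expect a slightly smaller k, although the evidence for this small effect is thin. Fit both minima, estimate errors by block averaging, and read a resolved decrease as easier displacement.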